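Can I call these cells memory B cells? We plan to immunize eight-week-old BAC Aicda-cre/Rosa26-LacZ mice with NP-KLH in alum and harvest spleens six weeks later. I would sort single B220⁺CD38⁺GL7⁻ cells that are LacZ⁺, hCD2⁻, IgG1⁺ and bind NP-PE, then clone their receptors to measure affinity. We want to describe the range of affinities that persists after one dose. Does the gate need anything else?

**Best answer:** You can call them memory cells, and the gate is sufficient.

The concern with this strain applies when the reporter is the only evidence of a cell's history. In young, unimmunized animals, splenic transitional T2 cells carry LacZ about as often as mature B cells do, so a plain LacZ⁺hCD2⁻ gate likely admits naive cells. The extent of this differs between labs. Before relying on such a gate, you should compare T2 and mature labeling in about three unimmunized mice of your own.

Your gate, though, also requires IgG1 and NP binding, six weeks after NP immunization. Switching is evidence of activation, antigen binding links the cell to your immunogen, and the CD38⁺GL7⁻ phenotype places it outside the germinal center. None of this depends on when or why the reporter recombined. Even a cell first labeled during development has met the ordinary definition of memory by passing those gates.

The usual procedure therefore applies:

1. Prepare splenocytes, load the LacZ substrate and stain with your panel and a viability dye.

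2. Gate live, single B220⁺ cells, then select the CD38⁺GL7⁻ population.

3. Select IgG1⁺ NP-binding cells. Use a fluorescence-minus-one control for IgG1 and a mouse given KLH alone to set the NP boundary, as you would for any antigen-specific sort.

4. Take the LacZ⁺hCD2⁻ cells, with both thresholds set on a transgene-negative littermate.

5. Deposit one cell per well, recording its fluorescence values, and amplify the paired heavy and light chains for expression and affinity measurement.

There is no reason to demand CD73, CD80 or PD-L2 as well. Your cells already have evidence independent of the label, and another requirement would discard some that you want. Go ahead with the sort, and describe the population as NP-specific IgG1 memory B cells.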